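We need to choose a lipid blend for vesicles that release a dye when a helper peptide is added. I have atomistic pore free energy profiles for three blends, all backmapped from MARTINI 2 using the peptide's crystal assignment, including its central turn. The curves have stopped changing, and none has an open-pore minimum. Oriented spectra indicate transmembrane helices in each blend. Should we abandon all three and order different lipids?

Hold off on ordering. That turn acts as a coarse-grained hinge, allowing U-shaped peptides that outlast atomistic sampling. Even unchanging curves can then sit tens of kJ/mol too high and miss a metastable pore.

Since your spectra indicate spanning helices, mark every residue helical and repeat the preparation from adsorption onward. Count folded and spanning peptides before and after backmapping, then judge the blends using the new profiles.

Reports from different laboratories disagree, and lower energies are not automatically right. Check both preparations' peptide orientations against your spectra, and report the old curves separately.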